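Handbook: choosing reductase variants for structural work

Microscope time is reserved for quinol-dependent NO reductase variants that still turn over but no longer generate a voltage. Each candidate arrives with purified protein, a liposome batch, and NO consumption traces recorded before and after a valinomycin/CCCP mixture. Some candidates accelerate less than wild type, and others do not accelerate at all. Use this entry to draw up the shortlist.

Do not rank candidates from these traces. Valinomycin can inhibit the reductase itself, making an electrogenic variant appear unresponsive.

1. Assay every protein in detergent with solvent, each ionophore and the mixture at working concentrations. Calculate f = ionophore rate / solvent rate. Without a membrane, any loss reflects direct inhibition, and sensitivity may differ among variants.

2. Uncouple fresh vesicles with a single protonophore whose f is close to 1, trying 10 µM CCCP first. Dividing old ratios by f is only approximate, because compounds partition differently into micelles and bilayers.

3. Run coupled and uncoupled samples separately until NO is gone. Calculate uncoupled / coupled rate at a shared concentration near the optimum, often 5–10 µM. Higher NO can selectively depress the numerator.

4. Co-reconstitute an aa3 oxidase and divide each NO ratio by the oxygen ratio, so that leaky batches are not mistaken for interesting variants.

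5. Shortlist variants that remain unstimulated in good batches, then measure their membrane potential. A slow, gradient-insensitive step can also abolish stimulation.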